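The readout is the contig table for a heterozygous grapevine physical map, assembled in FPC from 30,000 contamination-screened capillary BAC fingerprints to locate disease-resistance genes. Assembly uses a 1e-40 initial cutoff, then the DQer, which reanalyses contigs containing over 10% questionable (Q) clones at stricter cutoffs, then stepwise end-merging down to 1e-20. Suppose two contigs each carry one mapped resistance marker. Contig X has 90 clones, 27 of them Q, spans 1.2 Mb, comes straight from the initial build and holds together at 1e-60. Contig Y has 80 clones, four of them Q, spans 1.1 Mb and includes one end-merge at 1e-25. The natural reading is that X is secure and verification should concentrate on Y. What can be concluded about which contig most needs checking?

Y's end-merge is the obvious suspect, since it was accepted at a looser cutoff than the initial build. However, 30,000 clones give about 450 million pairs, so even allowing for optimistic FPC probabilities, a purely chance match at 1e-25 is unlikely. Shared repeats could still have caused a false join, and Y's 5% Q clones would not exclude that, because joining two ends disturbs few clones. That leaves Y with one identifiable uncertainty.

X has 30% Q clones, three times your DQer threshold. Those are clones whose bands fit the consensus map poorly. The DQer tries stricter cutoffs, but a contig that refuses to split can remain with its Q clones unresolved, so coming through that step does not mean it passed.

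Does holding at 1e-60 answer the concern? It shows that the clones are connected by far more shared bands than chance allows, but not that they form one correctly ordered stretch of chromosome. Your screening makes mixed wells unlikely, and poor fingerprints would tend to drop out at high stringency. Related sequences, though, can produce both strong matches and poor fit. In a heterozygous grapevine, two haplotypes can assemble together while their differing bands distort clone order and inflate length. Recent duplications, common around resistance genes, can likewise collapse or connect separate segments. Findings vary between labs, however, on how well a high Q fraction that persists at strict cutoffs predicts such misassembly.

Both contigs have about 75 clones per megabase, so there is no obvious pile-up in X, but its length comes from the very consensus in doubt. A single marker on each anchors one point and tests neither order nor continuity. X could therefore be at the right locus with mixed haplotypes, rather than chimeric, and still mislead you about which clones lie near the gene.

The table thus shows unresolved inconsistency in X, against one unconfirmed join in an otherwise consistent Y. I would check X first, using BAC-end markers along its length to test map position, order and haplotype, and then confirm Y's single junction with a marker shared by the clones on either side.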